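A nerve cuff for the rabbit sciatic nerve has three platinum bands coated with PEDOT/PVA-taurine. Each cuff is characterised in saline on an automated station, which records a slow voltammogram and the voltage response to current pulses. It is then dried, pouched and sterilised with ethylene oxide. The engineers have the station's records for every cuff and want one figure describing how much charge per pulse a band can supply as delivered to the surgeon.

Rate the cuff from pulse measurements repeated after sterilisation, aeration and full rehydration, and expect a lower figure than the station first recorded.

The reason follows from the voltage trace. A cathodic current of magnitude I produces an immediate resistive step, Va, followed by growing interfacial polarisation. At the end of a phase of width t, that polarisation is E = Vend − Va. Increase balanced biphasic pulses until E reaches −0.6 V against Ag/AgCl. The limiting charge is then Q = I × t, and the injection limit is Q/A for geometric area A.

Q therefore depends on how much of the coating responds within one brief phase. A slow voltammogram also counts charge that takes far longer to access. Unchanged storage capacity consequently cannot prove that Q survived drying and sterilisation.

This reasoning does not predict the size of the loss, and the sparse evidence leaves its mechanism open. Calculate Qafter/Qbefore from each cuff's band averages at identical settings, including some cuffs that were only dried and rewetted. Report the sterilised Q, then verify polarisation on the nerve.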